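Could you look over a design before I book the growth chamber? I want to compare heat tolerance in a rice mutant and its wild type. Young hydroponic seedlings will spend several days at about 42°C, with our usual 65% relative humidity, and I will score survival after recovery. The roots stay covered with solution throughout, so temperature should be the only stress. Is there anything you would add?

Add a near-saturated treatment for both genotypes, at the same temperature and duration. Your current air can pull water from shoots faster than submerged roots replace it, and days of that can kill. Expect better survival in humid air despite reduced evaporative cooling.

Choose a duration that leaves partial survival, keep replenishing the solution, and compare the genotype gap at each humidity. A smaller gap near saturation implicates water retention, and any remainder suggests additional protection. Evidence across cultivars is lacking, so confirm this by measuring leaf water content and temperature.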